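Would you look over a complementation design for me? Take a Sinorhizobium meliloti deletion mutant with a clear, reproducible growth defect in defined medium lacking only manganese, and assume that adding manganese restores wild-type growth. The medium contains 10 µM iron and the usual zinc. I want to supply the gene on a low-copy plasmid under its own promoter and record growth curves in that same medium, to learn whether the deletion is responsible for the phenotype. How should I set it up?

Your medium is suitable. The time to worry about iron in a manganese dropout is when a mutant looks normal and someone is about to dismiss the gene. Staphylococcus aureus ΔrsaC, for instance, loses its growth defect in metal-depleted medium when given 1 µM iron. Your mutant's defect is visible with 10 µM iron present, and manganese reverses it, so you have just the difference that a complementation test needs.

Begin by verifying the insert by sequencing. Then prepare wild type with empty vector, mutant with empty vector, and mutant with the complementing plasmid. Add wild type with the complementing plasmid to reveal any effect of extra gene copies. The mutant with empty vector is the key control, as it shows that the defect survives plasmid carriage and selection.

Make a single batch of your manganese-free medium with iron and zinc unchanged. Divide it, and supplement one portion with the manganese concentration that rescues the mutant. Use the same antibiotic selection for all four strains.

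Start at least three independent cultures of each strain, using the preculture routine that gives you the reproducible defect. Wash them in manganese-free medium and inoculate both portions at equal density. Include blanks, spread the strains across the plate, and follow growth into stationary phase.

Choose your endpoint beforehand, preferably the one that best displays the defect. Without manganese, the empty-vector mutant should lag while the complemented mutant approaches wild type. With manganese, all four should grow similarly. That pattern ties the phenotype to loss of your gene. If complementation is partial or absent, check expression from the plasmid, then consider effects on neighbouring genes or a second mutation.

There is no need to develop an iron-free assay for this question. Build the four strains and test them in the medium you already use.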